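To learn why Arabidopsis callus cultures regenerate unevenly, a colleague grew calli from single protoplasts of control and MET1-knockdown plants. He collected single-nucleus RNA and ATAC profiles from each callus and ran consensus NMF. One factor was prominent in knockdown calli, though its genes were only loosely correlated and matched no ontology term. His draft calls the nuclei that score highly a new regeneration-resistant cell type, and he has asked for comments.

The draft assumes that nuclei with high usage resemble one another. NMF can also group nuclei that have derepressed different subsets of genes. Deleting the factor would be equally premature, because that diversity could be the response.

Begin with a joint fit of both genotypes, with each nucleus's usages adding to one. Verify the increase in knockdowns and see whether another factor represents ordinary callus identity.

Next, for each factor, choose the top 20 genes and the top 5% of nuclei with nonzero usage. Take 200 draws of at most 100 nuclei and calculate median pairwise Pearson correlations among nuclei and among genes. A coherent cell cycle factor makes a useful benchmark. Recalculate gene correlations in equally sampled usage bins to see whether incoherence persists at the top. For calli with at least 20 nuclei, obtain the Spearman correlation between median usage and dispersion, defined as median distance to the callus centroid in 30 principal components.

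The essential addition is a shuffled reference. Take 1,500 variable genes plus this factor's top 50, permute each separately across nuclei, and refit at the original rank on 30 shuffles. Score all null factors for similarity and for correlation with unshuffled dispersion. With P = (1 + null values at least as extreme)/(1 + null factors), ask whether similarity is unusually low and the correlation unusually high.

For corroboration, relate every factor's callus-level usage to median ATAC peak entropy across nuclei at well-detected regulatory peaks, looking for a distinctly positive association. Associations must survive depth matching and hold within knockdowns. A second accession should be compared on these properties, as its genes may differ.

Agreement would justify "signature-poor axis of transcriptional variability" in place of a cell type. A factor that follows quality is technical, and anything else stays unresolved. Support so far comes from pancreatic cancer lines, so plants need these checks, and passing them would not show that variability impairs regeneration.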